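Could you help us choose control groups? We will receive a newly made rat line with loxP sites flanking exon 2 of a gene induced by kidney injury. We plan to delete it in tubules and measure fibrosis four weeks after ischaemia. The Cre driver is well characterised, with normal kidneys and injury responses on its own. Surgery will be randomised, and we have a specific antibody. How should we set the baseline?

Cre toxicity is the familiar worry, but your driver's normal injury response deals with that.

I would look at the obvious control, the Cre-negative homozygote, because it has been altered at the very place you mean to test. A reference that leans the same way as the treatment conceals part of the effect. People studying RNA splicing meet this when their supposedly neutral insert contains a suppressing motif, so that true suppressors seem to do nothing.

If your insertions reduce expression, control rats will already be partly knocked out, and you could dismiss a gene that matters. Most floxed alleles are fine, so this is only a possibility. However, the mouse Atf4 allele MGI:4360510 is reported to be null without Cre, through a cassette that disrupts its first splice donor.

Sequence your insertion junctions first. Intercross heterozygotes without Cre, looking for about 25% homozygotes at weaning. Then compare protein in injured homozygous and wild-type kidneys, since resting tissue could be blank in both. If levels match, the rats are normal and Cre removes the protein, use Cre-negative littermates. Intermediate expression requires wild types throughout. With no expression, you need another allele or tubule-targeted knockdown.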